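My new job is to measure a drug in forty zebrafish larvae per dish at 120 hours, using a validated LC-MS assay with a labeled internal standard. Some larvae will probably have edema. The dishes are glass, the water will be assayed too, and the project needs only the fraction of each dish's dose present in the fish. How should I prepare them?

Mixed phenotypes make me hesitate over a shared tube, since combining unlike individuals flattens whatever distinguishes a few. In metabolic profiling, control-like larvae can wash out the signature of swollen ones. There I would use single scored larvae, which can equal ten for filtered features on a sensitive Q-TOF. Labs disagree about that, so it would need a pilot.

Swollen larvae may well hold different amounts of this drug too. But I am being asked for a sum, and the sum is the same whether three fish hold most of it or all forty share it evenly.

So I'll rinse and pool all the larvae from each dish, add the standard and extract as usual. Then I'll divide the amount measured by the amount dosed, treating dishes as replicates.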